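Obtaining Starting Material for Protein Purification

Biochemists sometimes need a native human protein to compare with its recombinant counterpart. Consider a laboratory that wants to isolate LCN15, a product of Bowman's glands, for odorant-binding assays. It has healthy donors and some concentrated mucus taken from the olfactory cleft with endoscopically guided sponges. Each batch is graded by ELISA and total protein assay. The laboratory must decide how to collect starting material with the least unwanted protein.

Starting purity is the target concentration divided by the total protein concentration. By this measure, a small head-down lavage is about tenfold better for LCN15 than a cleft sponge. The sponge's high protein content is misleading, as is its precise placement. Olfactory mucosa occupies scattered areas deep in a narrow space, and much of what a sponge absorbs is probably respiratory mucus.

The donor kneels with the forehead on the floor and receives 1 mL of saline at 37°C in one nostril. After one minute, the donor stands and the escaping fluid is collected. It is frozen immediately in liquid nitrogen and held at −80°C. Upright or high-volume irrigation should not be presumed equivalent.

Origin is checked against respiratory mucus from a sponge left in the nostril for ten minutes:

Enrichment = (LCN15/protein in the sample) ÷ (LCN15/protein in respiratory mucus).

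Poor enrichment calls first for a check of posture. The supporting evidence is modest and confined to LCN15, so other proteins require a pilot of both collections in opposite nostrils. Sponges remain appropriate when undiluted mucus is essential.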